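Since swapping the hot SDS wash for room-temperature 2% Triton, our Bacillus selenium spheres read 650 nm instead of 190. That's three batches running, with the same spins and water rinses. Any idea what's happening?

My best bet is that Triton itself is clustering your spheres. It strips less coating than hot SDS yet can aggregate bacterial selenium more, possibly by disturbing stabilizing molecules in the lipid-rich coat. This may not hold for every preparation, and SDS can increase size too, so compare both washes with a water-only control on one fresh harvest. If the control stays small while the Triton portion grows, Triton is responsible.

Residual SDS also adds negative charge, so your pellets may no longer redisperse without it. Or Triton may be leaving sticky cell material that hot SDS dispersed. Triton micelles are only about 10 nm, so they would not explain the reading themselves.

Split one Triton batch three ways. Bath sonicate one portion for five minutes, do the same to another in 0.1% SDS, and give the third your old hot SDS wash. Compare DLS distributions at matched dilution.

If sonication alone restores the size, the pellets are packing too firmly, so spin more gently and sonicate between rinses. If dilute SDS is needed, lost charge is the likely cause, and a final dilute SDS wash should help. If only hot SDS works, suspect leftover biological material. If nothing works, the clustering may be irreversible, but check under phase contrast for cells and spores.

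Returning to hot SDS is the simplest fix. If you switched to preserve the protein coat, skip Triton and try lysozyme at 1 mg/mL plus DNase and magnesium for 30 minutes at 37 °C. Lysozyme can stick to the particles, so rinse well and recheck size and zeta potential. Assay protein and lipid separately, since unchanged size does not mean an intact coat.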